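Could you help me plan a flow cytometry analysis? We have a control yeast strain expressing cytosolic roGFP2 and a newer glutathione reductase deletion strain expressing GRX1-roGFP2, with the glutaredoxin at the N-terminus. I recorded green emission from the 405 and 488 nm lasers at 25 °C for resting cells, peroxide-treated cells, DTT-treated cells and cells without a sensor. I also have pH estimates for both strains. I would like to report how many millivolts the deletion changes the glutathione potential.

Your two strains carry different sensor constructs, so any difference between the sensors will be counted as an effect of the deletion. An N-terminal glutaredoxin can lower the roGFP2 midpoint by roughly 10 mV. Catalysis alone could not do that, but fusion alters the protein that holds the disulfide. Using −280 mV for both strains would add about 10 mV of apparent oxidation to the mutant.

1. Purify both sensors and equilibrate them side by side for 2–3 hours in degassed reduced/oxidized DTT mixtures at pH 7.0 and 25 °C. Calculate the buffer potentials from a standard potential of −323 mV.
2. Obtain background-corrected 405/488 ratios, R, and calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. The endpoints come from DTT and peroxide controls, and k is the oxidized 488 nm intensity divided by the reduced one.
3. Fit E = E°′ + 12.85 ln[OxD/(1 − OxD)] separately for each protein. If you cannot titrate, use −278 mV for the free sensor and −290 mV for the fusion. That gap has limited support and no proven mechanism, so your own curves are preferable.
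4. Gate single cells and subtract the sensor-free background in each channel. Calculate OxD using each strain's own cytometer endpoints and k, because the values for purified protein do not transfer.
5. Convert OxD to potential with the matching midpoint, subtract 59.16 × (pH − 7) mV, and only then compare strains.
6. Check that oxidation lies within roughly 10–90%. If the mutant approaches the upper limit, repeat with GRX1-roGFP2-iL, using its own midpoint of about −243 mV.
7. Report the construct, midpoint and pH beside each result.

For the cleanest comparison, put the fusion into the control strain as well. The midpoint will then cancel from the difference, although it will still matter for the absolute potentials.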